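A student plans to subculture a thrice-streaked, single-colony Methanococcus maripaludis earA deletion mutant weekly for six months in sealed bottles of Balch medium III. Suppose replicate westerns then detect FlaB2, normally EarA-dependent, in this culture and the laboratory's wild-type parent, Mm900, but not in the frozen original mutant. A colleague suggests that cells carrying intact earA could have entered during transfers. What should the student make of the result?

Let's start with what could have changed. A deleted gene cannot simply revert, so either cells with earA have entered, or the mutant now makes FlaB2 without it. The negative frozen stock and positive parent make antibody cross-reaction a poor explanation.

We can follow the colleague's idea through the handling. Three single-colony streaks make wild-type carryover from the start very unlikely. Later entry requires live cells of a strict anaerobe to cross a stopper, for example on a reused needle or in previously inoculated medium. A small introduction would then need a growth advantage to become visible on a western. With Mm900 in the laboratory this is possible, but sterile medium and fresh syringes leave it little opportunity.

Could the medium or bottles be inducing FlaB2? Sealed cultures use up their hydrogen, and hydrogen supply influences archaellum expression. But the revived original mutant meets the same medium, stoppers and gas, so, harvested at a comparable stage, it should respond in the same way. That doesn't explain the difference.

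Now we look at what the transfers do besides keeping the culture alive. About 26 passages provide roughly one to two hundred generations in large populations, with repeated starvation and regrowth. That gives spontaneous variants ample opportunity to arise and spread. Because EarA is a transcriptional activator and the fla genes remain intact, a small change that strengthens their promoter could remove the need for it.

Our likeliest reading is therefore a spontaneous suppressor that restores FlaB2 expression without EarA. The student should isolate FlaB2-positive colonies and confirm the deletion by PCR with flanking and internal earA primers, which directly settles the colleague's question. Next comes sequencing the fla promoter against the frozen original, followed by the genome if the promoter is unchanged.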